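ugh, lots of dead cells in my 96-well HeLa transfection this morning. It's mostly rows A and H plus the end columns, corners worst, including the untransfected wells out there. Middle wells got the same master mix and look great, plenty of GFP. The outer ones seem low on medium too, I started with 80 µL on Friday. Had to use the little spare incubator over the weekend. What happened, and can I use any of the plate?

That's almost certainly evaporation. Outer wells dry fastest, corners most of all, and losing part of 80 µL over a weekend concentrates the salts enough to kill cells. The dead untransfected wells and healthy middle clear your transfection mix. The spare incubator probably has a dry water pan or, failing that, a leaky door seal.

You can probably use the inner 60 wells. Drop the whole outer ring, then compare volumes in rows B and G and columns 2 and 11 with the center using a pipette. If they're noticeably low, drop those too. The rest should be fine for imaging or a qualitative answer, but repeat anything quantitative if you lost controls or see a gradient. If the plate needs longer, give it fresh medium and move it to the main incubator.

For next time:

- Fill the outer wells with 200 µL sterile PBS or water and use only the inner 60.
- Use 150 to 200 µL medium over a weekend, topping up after transfection if needed.
- Fill the water pan the day before, and keep the plate away from the fan and door.
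- If you need all 96 wells, use a breathable seal under the lid and a loosely covered box with a dish of sterile water.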